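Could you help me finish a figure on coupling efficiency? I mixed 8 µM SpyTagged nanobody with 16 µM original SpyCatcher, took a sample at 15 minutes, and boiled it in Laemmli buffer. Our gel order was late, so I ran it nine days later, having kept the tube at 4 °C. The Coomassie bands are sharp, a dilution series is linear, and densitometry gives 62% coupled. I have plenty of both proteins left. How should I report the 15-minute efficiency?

The detail that matters is the nine days between boiling and loading, with unreacted nanobody and excess SpyCatcher in the same tube. Coupling can apparently continue after boiling in SDS, possibly because some SpyCatcher refolds. The bond is irreversible, so any error is upward and reheating will not remove it. Sharp bands and a linear dilution series cannot tell you when the conjugate formed.

For now, call 62% an upper bound. Inflation of around twofold may be possible, but the evidence is thin and the dependence on time and temperature is unknown, so do not simply halve your number. Measure it again as follows.

1. Have a gel sitting in running buffer before you start replicate reactions, and time them to end together.
2. Prepare an unreacted reference containing the same amount of nanobody per lane.
3. At 15 minutes, add Laemmli buffer, heat at 95 °C for five minutes, and load and run immediately. This is the most important step, because the run physically separates the partners.
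4. Calculate 1 − U/U0, where U is the unshifted nanobody intensity and U0 is its intensity in the reference. Use this value in the figure.

If you want to store samples in future, add a check to the same experiment.

1. Keep part of each boiled reaction for the longest storage you expect, including any thawing and warming, and then run it with the same reference.
2. Boil each partner separately in sample buffer and combine them at the usual concentrations. Run this mixture both fresh and after identical storage. Any conjugate in it must have formed after denaturation.
3. Accept storage only if the fresh and stored reactions agree within replicate variation and the separately boiled mixture shows negligible conjugate. Otherwise, keep running each sample as soon as it is heated.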